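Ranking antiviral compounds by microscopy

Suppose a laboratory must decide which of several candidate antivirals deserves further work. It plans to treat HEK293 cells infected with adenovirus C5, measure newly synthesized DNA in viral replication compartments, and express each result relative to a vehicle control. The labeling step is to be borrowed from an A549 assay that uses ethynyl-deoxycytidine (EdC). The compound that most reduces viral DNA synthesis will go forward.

A ranking based on lost fluorescence requires a clear signal in the vehicle control. The borrowed assay cannot supply one. Although EdC performs well in A549 cells, it does not usefully label replicating adenoviral DNA in HEK293 or HER911 cells. An inert compound and a potent inhibitor would both leave the compartments dark.

Build the assay on 5-vinyl-2′-deoxyuridine (VdU) and the DNA-intercalating probe acridine orange–6-methyl-tetrazine (AO-6MT). Both changes are necessary, since ordinary tetrazine dyes XFD488-6MT and 5-TAMRA-6MT do not work as the detection reagent.

Expose treated and vehicle cultures to 50 µM VdU from hour 16 to hour 20 of infection, leaving some infected cultures without analog. After fixation and permeabilization, immunostain the viral DNA-binding protein to outline the compartments. Incubate every sample for 4 hours at 37°C in PBS containing fresh 50 µM AO-6MT. Fixing first matters particularly in an inhibitor assay, because prolonged exposure to this probe itself stalls replication in living VdU-labeled cells.

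Confirm that the vehicle signal clearly exceeds the no-analog background, subtract that background throughout, and rank the compounds by the fraction of vehicle signal remaining.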